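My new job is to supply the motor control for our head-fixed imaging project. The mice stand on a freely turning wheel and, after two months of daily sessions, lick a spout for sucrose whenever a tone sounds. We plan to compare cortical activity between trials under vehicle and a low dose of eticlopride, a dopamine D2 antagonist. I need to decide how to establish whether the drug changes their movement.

My first thought is reaction time, but that would make one heavily drilled response the witness for the entire animal. A response like that can come through light dopamine blockade unchanged while voluntary activity dwindles. Presumably the drilling makes it resistant, although I can't treat that mechanism as established.

On our rig, the drilled response is the lick, and the activity at risk is running between tones. Running strongly modulates cortex, and those intervals are exactly what we will analyse. If licks stay fast while running declines, I would report no motor effect, and we might mistake the neural signature of sitting still for a direct drug action. I know of this separation for sulpiride in freely moving mice at touchscreens. With another antagonist and head fixation, I can only suspect it.

So I need two readouts, each with its own prediction: licking may hold, while running may fall. I'll put an encoder on the wheel and calculate distance per minute and the fraction of time spent running between trials. I'll compare these with interleaved vehicle sessions at the exact dose and delay used for imaging. If running drops, I'll report that the drug is active and affects movement, however punctual the licks remain.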